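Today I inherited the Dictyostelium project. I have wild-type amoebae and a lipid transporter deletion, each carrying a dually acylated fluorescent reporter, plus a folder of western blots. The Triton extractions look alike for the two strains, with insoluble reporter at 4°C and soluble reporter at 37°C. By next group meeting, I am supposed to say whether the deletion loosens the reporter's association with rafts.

Each pellet band comes from whatever the detergent failed to release. Cold spares even loosely held reporter, and warmth strips even tightly held reporter, so I cannot read equal strength from this folder.

I need a temperature where wild type is just starting to let go, because a looser association should already have failed there. I'll try 20°C and several neighboring values on wild type alone, since support for that particular number is slim. Then I'll commit to one setting.

Both strains will get exactly 10 minutes in 1% Triton X-100, with the buffer equilibrated beforehand and the tubes in a thermostatted block. I'll fractionate, blot equal shares, and compare background-corrected pellet/soluble ratios by Welch's t-test across at least three biological replicates. The two extremes stay as controls, and cytosolic GFP will reveal unlysed cells or carryover.

Extra solubility at the middle setting alone would mean a weakened association. It wouldn't tell me whether lipids, anchoring proteins or acylation changed, or prove anything about living rafts. I'll book the microscope to check localization too.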